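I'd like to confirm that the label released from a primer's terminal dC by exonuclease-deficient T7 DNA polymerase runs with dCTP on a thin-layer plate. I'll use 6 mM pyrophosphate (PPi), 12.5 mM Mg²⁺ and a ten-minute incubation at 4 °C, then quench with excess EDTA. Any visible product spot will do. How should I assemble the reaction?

Hydrolysis to dCMP would be the usual concern, but your enzyme lacks the exonuclease.

You do have slightly more reagent than will stay dissolved, so its concentration may drift during the incubation. Above roughly 5 mM, PPi precipitates with magnesium in about 30 seconds. Someone measuring rates would have to start with Mg²⁺ and finish before then.

You are asking only what the product is. Solid may well form and slow the reaction, but the PPi left in solution still releases the same triphosphate, and you have no yield to meet.

Assemble it the ordinary way. Mix buffer, magnesium and PPi, add enzyme–DNA, incubate and quench. Then spot it beside dCTP and dCMP standards and compare the positions.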